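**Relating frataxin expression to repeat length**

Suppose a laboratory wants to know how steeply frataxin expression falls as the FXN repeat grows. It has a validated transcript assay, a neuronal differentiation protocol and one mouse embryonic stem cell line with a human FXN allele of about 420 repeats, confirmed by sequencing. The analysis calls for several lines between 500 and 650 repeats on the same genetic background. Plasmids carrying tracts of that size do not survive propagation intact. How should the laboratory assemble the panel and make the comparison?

An integrated FXN repeat usually survives an adjacent double-strand break at its original length, but about 3% of clones gain some 100–240 copies. One treatment with wild-type Cas9 can therefore supply both the longer lines and their controls. A nickase is tempting because it preserves the flanks and expands C9orf72 repeats. However, nicking has produced no detectable expansion at FXN or TCF4, so it may leave the laboratory with no panel to measure.

1. Design a single guide that cuts unique sequence about 15 bp from the tract. Downstream cutting works at FXN, although each side is worth piloting.
2. Assemble 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA and electroporate two million cells. Omit donor DNA and drug selection, and subclone untreated cells in parallel.
3. Seed onto feeders and transfer to gelatin after two days.
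4. Ten days after electroporation, isolate 200–300 colonies, which should include six to ten expansions. At frequency p, a 95% chance of even one takes ln(0.05)/ln(1−p) colonies.
5. Amplify across the repeat with parental DNA as the size reference. An absent product may reflect a lost primer site and does not count as an expansion.
6. Establish each candidate's length, purity and mosaicism by long-read sequencing.
7. Sequence both flanks, where small cut-site indels are expected. Recheck the guide site before any second round.

Then differentiate the expanded lines together with cut but unexpanded siblings, and plot expression against confirmed length. Using only the parent as the reference would confound added repeats with changes at the cut site.

The yield is poorly established, plausibly anywhere from 1% to 10%, and experience varies among laboratories. Estimate it from the first plate, compare it with the untreated subclones, and adjust the screen before scheduling differentiations.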